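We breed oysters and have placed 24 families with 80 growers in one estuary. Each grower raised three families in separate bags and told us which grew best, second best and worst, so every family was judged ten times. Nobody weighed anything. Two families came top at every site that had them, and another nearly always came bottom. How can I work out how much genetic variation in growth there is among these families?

You will probably need more growers before you can trust that number. Rankings reveal distance only through upsets, and your unbeaten families have no finite estimate.

Start by fitting a Thurstonian model, which treats ranks as ordered normal values, with residual variance one and one family fixed at zero. Convert the covariances of the means to quasi-variances q, giving each family its own uncertainty. Then fit mean = intercept + random family effect + error by REML, with weights 1/q.

Plot q against the means. If it explodes at the ends, your best and worst families receive almost no weight. Their extreme scores look as though they should inflate the genetic standard deviation (SD), but it tends to come out too low. Deleting them also trims the spread.

About 30 growers per family generally suffice when genetic SD is below twice the residual SD. Above that, you may need over 100. These guides come from limited simulations, so simulate your own layout, including spreads above your estimate, and rerun both stages. Until you add growers, report only the order.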